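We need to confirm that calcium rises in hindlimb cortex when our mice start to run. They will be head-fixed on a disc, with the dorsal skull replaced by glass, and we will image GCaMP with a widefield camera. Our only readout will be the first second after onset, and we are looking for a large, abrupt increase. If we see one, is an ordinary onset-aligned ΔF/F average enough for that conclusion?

Yes, it is. Through cleared skull, even GFP brightens quickly when running begins, which can inflate an early calcium response. Your glass window largely removes that fast artifact. A slow dimming persists under glass and calls for matched GFP mice when interpreting later suppression, but your question concerns only a large initial rise. Align the bouts to onset, calculate ΔF/F against the preceding rest, apply your usual processing, and average within each mouse and then across mice. If the large, fast increase appears, report it as mainly calcium.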